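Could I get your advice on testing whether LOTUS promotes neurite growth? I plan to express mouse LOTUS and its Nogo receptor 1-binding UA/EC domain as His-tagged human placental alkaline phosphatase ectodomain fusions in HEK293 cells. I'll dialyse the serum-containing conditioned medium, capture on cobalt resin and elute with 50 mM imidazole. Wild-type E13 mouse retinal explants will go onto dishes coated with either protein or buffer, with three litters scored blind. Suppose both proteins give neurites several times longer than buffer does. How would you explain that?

The first thing I'd consider is what both proteins share and buffer lacks. The alkaline phosphatase tag is bulky, but it would have to support growth severalfold by itself to explain this. It has no recognised adhesive activity of that kind and is generally a passive fusion partner on neurons, so that is unlikely.

Serum proteins carried through the cobalt step are a somewhat better candidate, since fibronectin and vitronectin support attachment. However, cobalt is fairly selective, and trace contaminants would have to compete with the fusion protein for the surface. I'd expect a modest contribution at most. Tag alone, purified from the same medium and coated at equal molarity, checks both possibilities.

The mechanism needs more caution. UA/EC binds Nogo receptor 1, but it may bind other partners too. Antagonism can only restore growth that was being suppressed, and your dishes contain no added myelin inhibitor, although the explants could supply some Nogo.

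I would read the result as immobilised LOTUS promoting retinal neurite growth, with UA/EC sufficient for the activity, and I'd expect tag alone to resemble buffer. I wouldn't attribute it to Nogo receptor 1 without testing receptor-null explants. If they grow poorly on buffer and still respond to LOTUS, as I suspect they will, another partner is responsible.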